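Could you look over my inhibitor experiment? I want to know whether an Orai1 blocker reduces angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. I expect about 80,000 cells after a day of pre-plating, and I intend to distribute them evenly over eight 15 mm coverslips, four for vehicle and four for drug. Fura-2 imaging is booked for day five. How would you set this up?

Keep eight coverslips, but concentrate each one's cells in a central spot. Even coverage gives only about 60 cells/mm². Such cultures turn myofibroblast-like by day five, release less Ca²⁺, and may leave you no entry to block. Aim above roughly 300 cells/mm².

Resuspend the pre-plated cells at 1,000 per µL and set 10 µL on each dry coverslip, no wider than about 6 mm. Let them attach for one to two hours in a humidified incubator without drying, then gently add 1–2 mL of medium. Exchange serum for 0.01% bovine serum albumin at least a day before imaging.

Measure small regions inside cells in the patch interior. Before testing the blocker, confirm that vehicle cells give a transient to 100 nM angiotensin II in Ca²⁺-free buffer and a smaller sustained rise in 2 mM Ca²⁺. Match age and nuclear density across groups, and reserve one coverslip for α-smooth muscle actin staining.

The density figure is provisional, so test a range if your controls still lack entry.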